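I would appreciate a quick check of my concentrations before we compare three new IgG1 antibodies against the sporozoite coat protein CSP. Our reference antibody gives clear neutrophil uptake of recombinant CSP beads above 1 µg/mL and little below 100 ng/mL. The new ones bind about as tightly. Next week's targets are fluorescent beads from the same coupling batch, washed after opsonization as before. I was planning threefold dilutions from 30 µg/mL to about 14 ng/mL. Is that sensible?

Yes, run those eight concentrations. A much lower range is advisable when potent anti-CSP antibodies move onto live sporozoites, which can be engulfed at doses too small to register on beads. Your targets are the same beads, handled the same way, so your existing curve is the right guide. Centering on a few ng/mL would leave most wells at background. Put the reference antibody and a no-antibody control on each plate, keep bead and neutrophil numbers constant, and compare the candidates' curves within each neutrophil donor as usual.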